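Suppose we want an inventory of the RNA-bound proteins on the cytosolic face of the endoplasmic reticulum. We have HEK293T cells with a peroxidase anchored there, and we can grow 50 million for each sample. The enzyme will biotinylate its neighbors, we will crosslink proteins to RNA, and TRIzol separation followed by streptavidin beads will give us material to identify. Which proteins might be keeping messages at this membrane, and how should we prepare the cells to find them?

A hasty inventory, made with the usual UV lamp, would treat faint or missing proteins as having little to do with RNA, when the capture itself was poor. In these cells, 254 nm light at 400 mJ/cm² brings back much less protein than gentle formaldehyde fixation. You may expect UV to repay you in cleanliness, but histone H3 and actin stay out with either treatment, and known binders need RNase for their release in both. On those measures, you have given up yield for nothing.

So here is the procedure, which works at the ER membrane. First, run the one-minute peroxidase labeling and stop it. Labeling before fixing does a better job of excluding at least one protein from elsewhere in the cell. Second, and this is the step that matters most, fix in 0.1% formaldehyde for ten minutes at room temperature. Quench for five minutes in 125 mM glycine.

Third, lyse in TRIzol, add chloroform and spin. Protein joined to RNA collects at the interphase, so keep that layer and wash it by repeating the separation. Fourth, digest it with RNase and separate again. The released protein now moves into the organic phase. Fifth, precipitate that protein, redissolve it, collect the biotinylated fraction on streptavidin and identify it. Carry along a sample without RNase and another without crosslinking.

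Now read the list carefully. Phase separation also enriches glycoproteins, and you can strike out the annotated ones, at the price of any that really bind RNA. Proteins with RNA recognition motifs can appear without crosslinking, so a cutoff against that control can remove real binders.

Finally, have we shown that these proteins touch RNA? We have not, because formaldehyde could also tether a protein to a neighbor that does. UV capture beside an uncrosslinked control can confirm a candidate, although a blank cannot eliminate one. We will therefore build our ER inventory with formaldehyde and take the most interesting names to the lamp.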